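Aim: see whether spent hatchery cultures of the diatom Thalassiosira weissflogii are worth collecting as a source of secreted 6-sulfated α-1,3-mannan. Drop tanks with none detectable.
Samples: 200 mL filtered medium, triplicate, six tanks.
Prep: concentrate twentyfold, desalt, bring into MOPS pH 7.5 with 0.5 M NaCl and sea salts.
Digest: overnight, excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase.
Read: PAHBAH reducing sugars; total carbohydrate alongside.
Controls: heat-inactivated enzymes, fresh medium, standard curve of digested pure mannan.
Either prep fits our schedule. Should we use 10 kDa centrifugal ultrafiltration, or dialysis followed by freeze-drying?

The mannan in spent medium need not be the same size as the pure standard, or the same from tank to tank. Hatchery cultures contain bacteria and differ in age and cell lysis, so one tank may hold long chains while another holds partly degraded ones. A 10 kDa membrane could retain the standard well yet pass much of a tank's mannan. Because undetectable tanks will be dropped, that loss would become a wrong decision. Centrifugal concentration can also leave sticky polysaccharide on the membrane, and 200 mL per replicate means repeated loading.

Dialysis is only better on size if its cutoff is lower, since ordinary 12 to 14 kDa tubing would have the same weakness. Tubing rated at 1 kDa should keep much shorter chains while removing salt and free sugars. Freeze-drying then concentrates the sample without another size selection. Incomplete redissolution is possible, although a highly sulfated polymer should generally dissolve readily. Fragments small enough to escape this tubing would have little value as a source of polysaccharide.

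The assay itself is reasonably protected. Heat-inactivated enzymes account for existing reducing sugars and material added with the enzymes, fresh medium covers the background, and specific digestion distinguishes the target from other carbohydrate. The common buffer evens out salinity differences between tanks. What remains uncovered is that the standard curve bypasses both the preparation and each tank's other exudates, which could reduce recovery or inhibit digestion once concentrated. Total carbohydrate cannot resolve this, because other polymers may dominate it.

Use dialysis at 1 kDa followed by freeze-drying, and carry one extra aliquot from each tank through the procedure with a modest spike of pure mannan added beforehand. Drop a tank when its own signal is undetectable and the spike is well recovered. If recovery is poor, keep that tank as unresolved and repeat it after anion-exchange cleanup.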